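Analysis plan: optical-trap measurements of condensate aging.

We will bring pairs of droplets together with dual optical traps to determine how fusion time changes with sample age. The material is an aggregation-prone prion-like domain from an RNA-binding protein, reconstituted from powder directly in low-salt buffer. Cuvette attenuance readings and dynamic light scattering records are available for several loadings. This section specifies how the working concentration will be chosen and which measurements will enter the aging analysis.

Selection will rest on observed coalescence. Maximizing protein or attenuance could yield submicrometer droplets that are stalled from the outset and fail to fuse even when held together, which would be mistaken for rapid aging.

We will locate the lowest loading that produces droplets and test successive twofold increases, anticipating a narrow usable range at modest concentration. Final pH and age will be matched. The loading with trappable droplets and the greatest proportion of successful fusions will be adopted.

Weak attenuance will not be interpreted as proximity to saturation, because heavily loaded samples can scatter less. Clear or stalled concentrated samples will receive an equal volume of matching buffer and be monitored for several minutes. Increased size or attenuance will direct the search downward. Failure to fuse will not alone count as aggregation, and fusion times will be analyzed within the thioflavin T lag phase.

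Because concentration-dependent stalling has little direct evidence and no established mechanism, we will repeat this selection whenever the construct, buffer or preparation changes.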